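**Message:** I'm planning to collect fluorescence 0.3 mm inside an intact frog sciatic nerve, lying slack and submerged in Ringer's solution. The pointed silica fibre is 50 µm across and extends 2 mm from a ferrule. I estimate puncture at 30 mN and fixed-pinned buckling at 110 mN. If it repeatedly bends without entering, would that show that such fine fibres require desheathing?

**Reply:** A sheath toughened by drying would be the usual suspect, but yours stays submerged. Look instead at what keeps the point in line, which is only a loose, rounded specimen. When a contact gives way laterally, a pushed shaft can lean over under a small fraction of its rated load.

A slack nerve could let that happen at about 14 mN, half what you need. You might then strip the sheath, risking the axons, when the fault lay in the mounting. I am extrapolating from mammalian ganglia, where slipping and rolling are the probable reasons that pointed shanks underperform.

Rate the fibre as fixed-free, with an effective length factor of 2, before claiming any margin. Matching the pinned rating would take eight times the bending stiffness, so shortening is easier: a 0.9 mm projection carries about 68 mN. Try both lengths on fresh nerve with a camera and force sensor. If I'm right, the long fibre should slip and bow, while the short one enters with a sharp fall in force.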